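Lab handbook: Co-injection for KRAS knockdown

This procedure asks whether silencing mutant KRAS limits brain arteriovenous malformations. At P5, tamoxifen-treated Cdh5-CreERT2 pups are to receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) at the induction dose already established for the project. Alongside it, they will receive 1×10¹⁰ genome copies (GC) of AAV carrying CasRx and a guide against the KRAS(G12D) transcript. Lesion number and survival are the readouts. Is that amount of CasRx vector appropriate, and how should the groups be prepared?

Use the planned amount. Tiny doses matter when a vector starts lesions and only a few are wanted: 3×10⁷ GC of the KRAS vector gives about two, while 1×10⁹ GC gives dozens and shortens survival. The CasRx vector carries the treatment, and at 1×10¹⁰ GC it reduces lesions and improves survival.

1. Calculate the induction and treatment doses separately, and label the tubes clearly. Giving the KRAS vector at the treatment dose would be a severe overdose.
2. Keep the KRAS lot and dose identical across groups, because the amount of that vector drives both readouts.
3. Prepare a comparison group with CasRx and a non-targeting guide at the same dose, so that any benefit can be attributed to targeting KRAS.
4. Inject retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously to activate Cre.
5. Plan to record all deaths and count whole brains, since lesion positions vary.
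6. Leave the treatment at 1×10¹⁰ GC per pup, because knockdown has to reach the cells that express the oncogene.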